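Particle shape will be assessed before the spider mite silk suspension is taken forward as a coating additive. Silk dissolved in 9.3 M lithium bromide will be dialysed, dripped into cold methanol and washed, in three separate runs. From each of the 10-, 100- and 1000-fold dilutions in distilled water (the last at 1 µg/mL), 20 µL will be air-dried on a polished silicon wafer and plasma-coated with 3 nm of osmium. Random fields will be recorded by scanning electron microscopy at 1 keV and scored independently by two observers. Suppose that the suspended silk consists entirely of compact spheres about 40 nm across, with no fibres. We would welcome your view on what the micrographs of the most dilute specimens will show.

I first want to know whether there will be enough material to find. Twenty microlitres at 1 µg/mL contains 20 ng of silk. At a density of about 1.3 g/mL, each 40 nm sphere weighs roughly 4 × 10⁻¹⁷ g, giving some 500 million particles. Over a footprint about 5 mm wide, that averages roughly 20 to 25 per square micrometre, or 3% coverage. That is plenty to see, with room for particles to lie apart.

Could drying make them look like fibres? Evaporation will carry many to the rim, and capillary forces will pull neighbours into clusters or short chains. To mislead the observers, though, these would have to fuse into smooth strands. Methanol-treated silk is generally rich in beta sheet and insoluble in water, so I expect the spheres to keep their outlines. Residual lithium bromide is also an unlikely source of confusing deposits after dialysis, washing and a thousandfold dilution.

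I also wonder whether the coating could hide their shape. Plasma-deposited osmium forms a fine, conformal film, and 3 nm adds at most about 6 nm to the diameter. It may fill the necks between touching spheres, but it is too thin to erase their beaded appearance. Assuming a field-emission instrument, 1 keV should resolve this size comfortably with little charging or damage.

So I expect the most dilute specimens to show rounded particles roughly 40 to 50 nm across, both singly and in small clusters, with no true fibres. Coverage will be uneven, with some nearly empty fields and probably a packed band at the drop's edge. Any chains should be recognisable as touching beads. The micrographs should report the particle shape correctly, although the clustering will not establish whether the particles were aggregated in suspension.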